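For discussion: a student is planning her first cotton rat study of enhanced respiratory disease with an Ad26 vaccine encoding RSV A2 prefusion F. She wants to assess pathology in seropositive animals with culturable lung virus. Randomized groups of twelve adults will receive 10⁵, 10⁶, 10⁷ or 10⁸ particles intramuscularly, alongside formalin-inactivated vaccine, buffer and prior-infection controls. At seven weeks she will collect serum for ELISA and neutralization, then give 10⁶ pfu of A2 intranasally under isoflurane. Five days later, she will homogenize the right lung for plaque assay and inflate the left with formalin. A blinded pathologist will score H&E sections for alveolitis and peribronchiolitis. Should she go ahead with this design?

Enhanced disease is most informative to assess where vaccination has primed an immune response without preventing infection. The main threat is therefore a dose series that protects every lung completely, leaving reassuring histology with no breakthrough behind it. Which assumption remains untested, then? Her controls can show that the challenge took and that enhancement is detectable, but nothing establishes that a responding animal can still be infected in the lung. A potent antigen and a perfectly matched strain give reason for doubt, although a thousandfold dose range might seem sufficient to include partial protection.

Principles go no further, and the rest comes from a small set of experimental findings in this model. With Ad26 prefusion F, seroconversion almost always brings lung protection against A2, even at low doses. An inoculum of 10⁶ pfu adds almost no breakthrough and tends to worsen background alveolitis. Her infected vaccinees would thus be mostly seronegative, leaving the group of interest nearly empty. Seropositive animals do become infected when the challenge comes from the other subgroup and vaccination is marginal. Both conditions are required, as cross-protection largely prevents breakthrough from 10⁶ particles upward.

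She should not proceed as written. The challenge should become 10⁵ pfu of RSV B Wash 18537, and most vaccinated animals should receive 2×10⁵ to 6×10⁵ particles, with one protective dose retained. Because this range rests on one vaccine and one B strain, a small pilot should confirm that it yields seropositive, culture-positive animals and show how large the groups must be.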